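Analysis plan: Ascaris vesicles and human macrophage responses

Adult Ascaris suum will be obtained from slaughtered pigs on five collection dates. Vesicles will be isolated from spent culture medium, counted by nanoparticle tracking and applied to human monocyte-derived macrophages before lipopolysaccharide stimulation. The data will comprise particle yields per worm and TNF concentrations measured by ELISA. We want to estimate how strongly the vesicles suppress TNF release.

Only harvests produced with ciprofloxacin and confirmed negative for mycoplasma will enter the main analysis. Mycoplasma can survive conventional washing and antimicrobials, goes undetected by routine plating and endotoxin assays, and co-purifies with vesicles. It could therefore raise counts and alter TNF through TLR2 by amounts we cannot correct afterwards.

1. Worms will be washed at 37 °C in 0.9% saline with 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. Four 15-minute washes will precede three one-hour washes, each in new solution.
2. Serum-free RPMI will contain all four drugs at half strength, including 5 µg/mL ciprofloxacin, at every daily replacement.
3. Each day's harvest will undergo mycoplasma PCR and agar plating, and will remain separate until both are negative. All exclusions will be reported.
4. Collection will end after three days, or sooner if motility declines. We will confirm similar vesicle activity across days before pooling routinely.
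5. Vesicles will be separated by size exclusion. Ultracentrifugation would serve about equally well, and neither reliably removes mycoplasma. Yields will be stated as particles, since roughly half the objects may not be vesicles.
6. Endotoxin will be measured in each final stock, because some usually remains. Exposure will be calculated as stock concentration multiplied by the fraction of well volume added.
7. Assays will include vesicle-only wells, vesicle-depleted fractions and identically processed worm-free medium. For each collection date, TNF with vesicles plus lipopolysaccharide will be expressed relative to TNF with worm-free medium plus lipopolysaccharide.

The case for ciprofloxacin rests on one laboratory's optimisation, and its influence on vesicles is unsettled. We will therefore maintain some worms separately without it and compare mycoplasma status, motility and TNF suppression.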